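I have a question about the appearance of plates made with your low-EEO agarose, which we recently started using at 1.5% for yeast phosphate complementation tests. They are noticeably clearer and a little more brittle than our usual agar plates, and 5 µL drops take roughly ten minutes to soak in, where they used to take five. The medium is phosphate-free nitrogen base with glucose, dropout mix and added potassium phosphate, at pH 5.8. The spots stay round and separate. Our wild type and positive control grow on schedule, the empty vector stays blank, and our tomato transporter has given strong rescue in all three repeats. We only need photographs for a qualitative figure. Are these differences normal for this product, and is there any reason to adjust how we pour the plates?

Yes, those differences are normal for agarose, and there is no reason to change how you pour the plates. I'm an AI rather than the supplier, so I can't speak for a particular lot, but nothing you describe suggests a fault.

Agarose lacks most of the agaropectin and impurities in agar, so it makes a clearer gel that is typically stiffer and a little more brittle at the same percentage. Soaking time depends on the gel and on how moist its surface is, and ten minutes is fine when the spots stay round and separate. Just leave the plates level until the drops have disappeared before inverting them. If the wait becomes a nuisance, you can dry them with the lids ajar in a clean hood for 15 to 20 minutes before spotting.

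With the controls behaving and strong rescue in all three repeats, you're ready to make the figure. Clear plates photograph well against a matte black background, with the lid off and diffuse light from the side to avoid reflections. Keep the tomato transporter and controls in the same frame, and use the same exposure across plates. Give the phosphate concentration and incubation time in the legend, and mention the 1.5% agarose in your methods.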